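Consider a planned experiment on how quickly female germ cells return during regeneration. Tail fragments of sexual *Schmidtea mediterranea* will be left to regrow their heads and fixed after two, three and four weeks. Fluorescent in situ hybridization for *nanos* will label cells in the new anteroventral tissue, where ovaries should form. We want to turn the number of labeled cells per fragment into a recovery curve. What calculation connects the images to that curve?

A cell enters the count whenever its *nanos* signal crosses a threshold, regardless of its identity. Adding *piwi-1*, which marks germ cells and neoblasts, splits that total, T, into B cells with both signals and X cells with *nanos* alone:

T = B + X.

Define the coexpressing fraction as f = B/T. Then B = fT, and the single-probe count is 1/f times the double-positive count.

In adult ovaries, the two counts are close. In the anteroventral region of day-old sexual hatchlings stained with tyramide, f is about 0.4, making T about 2.5 times B. The X cells in those hatchlings are probably outside the germline. Regenerating tissue may contain a similar population.

For two time points, the equations give

B₂/B₁ = (f₂/f₁) × (T₂/T₁).

Thus T reproduces the fold change in B only when f is constant, and its absolute size only when f is near one. The procedure follows from those conditions.

1. Include *piwi-1* with *nanos* in several fragments at each time point. This inexpensive addition matters most, since T contains no information about f.
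2. Acquire confocal stacks and confirm clear *piwi-1* in neoblasts as deep as the cells being scored. Failed staining moves cells from B into X.
3. Call each channel independently, match the calls, and calculate f for each stage.
4. Where f is near one, use T. Where it is well below one, try B as the germ cell measure and report X as unidentified.
5. For any fragments stained only for *nanos*, try fT as an estimate, taking f from the same stage and protocol. Do not import the hatchling value.
6. If the identity of X matters, add a pan-neuronal marker and a second, nonoverlapping *nanos* probe.

Requiring *klf4l* would introduce another detection fraction, and in hatchlings it retains little more than half of the female double positives. Run the time course with *nanos* and *piwi-1*, and plot B and X as separate curves.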